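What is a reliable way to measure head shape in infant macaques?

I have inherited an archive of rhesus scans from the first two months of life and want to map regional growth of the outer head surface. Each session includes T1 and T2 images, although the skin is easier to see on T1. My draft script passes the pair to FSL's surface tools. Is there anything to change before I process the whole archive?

I would change the input. A second contrast sounds harmless, but in human neonates T2 can more than double Betsurf's 95th-percentile scalp error. Poorly visible skin on T2 is the suspected reason, and you describe just that. On a growth map, such local errors could pass for anatomy.

After discarding cropped or distorted heads, split each T1 at the intensity that maximises w0 × w1 × (m0 − m1)², where the w terms are the shares of voxels on either side and the m terms are their average intensities. Fill the head in all three planes and keep a shell one voxel thick. Use Betsurf without T2 as your benchmark.

This advice rests on sparse human evidence, so test it in your monkeys. Outline about three animals at each of four ages, with a second person repeating a couple. Compute nearest-boundary distances both ways, then plot the mean, 95th percentile and maximum by age. If the averages are close, let the extremes decide. Restore T2 only if it measurably reduces those errors.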